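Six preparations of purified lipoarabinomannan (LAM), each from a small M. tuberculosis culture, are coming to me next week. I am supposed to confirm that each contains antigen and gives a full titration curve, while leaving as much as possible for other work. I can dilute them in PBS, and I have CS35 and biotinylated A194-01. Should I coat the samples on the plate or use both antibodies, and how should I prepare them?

The economical route is to deacylate a little of each sample and use both antibodies. Untreated, I would need a concentration some eight to ten times higher to reach the top of a CS35/A194-01 curve. Succinate occupies about a third to a half of the arabinan ends, and taking off such esters likely opens up binding sites.

I will draw two small aliquots per preparation. One goes into 0.25 N NaOH, where two hours at 37 °C should suffice, and is then neutralized and desalted. Its partner goes through a mock treatment. Measuring carbohydrate afterwards lets me load them equally despite handling losses.

The plate gets CS35 at 10 µg/mL overnight in the cold, then 1% BSA for an hour. Samples follow for 90 minutes, halving from 12.5 ng/mL, and then come 250 ng/mL biotinylated A194-01, streptavidin-HRP and TMB.

Coating the samples directly would turn the treatment against me, as deacylated LAM gives far less CS35 signal that way. I will run the sandwich on deacylated aliquots and save the remaining stocks.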